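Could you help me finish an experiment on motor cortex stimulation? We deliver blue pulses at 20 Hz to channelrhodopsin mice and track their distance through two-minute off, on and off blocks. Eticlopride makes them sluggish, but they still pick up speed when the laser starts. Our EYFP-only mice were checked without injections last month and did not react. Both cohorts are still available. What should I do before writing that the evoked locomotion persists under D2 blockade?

Give your EYFP mice eticlopride too. A drugged mouse may react to flashes it previously ignored, so last month's check cannot support your claim.

1. Test both cohorts with vehicle and eticlopride, counterbalancing order, allowing washout, and matching light power and exposure history.
2. Subtract baseline from laser-on distance per minute in every session.
3. Compare those increases between cohorts under eticlopride, with a confidence interval.

Write "persists" only if the channelrhodopsin increase reliably exceeds the EYFP increase. Until then, say that locomotion rose but that a nonspecific light response remains possible.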